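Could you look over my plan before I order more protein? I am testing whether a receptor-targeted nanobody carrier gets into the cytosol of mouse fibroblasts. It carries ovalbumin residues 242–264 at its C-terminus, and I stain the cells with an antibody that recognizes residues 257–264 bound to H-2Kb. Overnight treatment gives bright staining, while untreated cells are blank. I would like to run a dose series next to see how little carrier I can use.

Reclone first, so that native ovalbumin continues 13–16 residues beyond position 264. Your protein stops exactly where the epitope does, so it may bind H-2Kb straight from the medium, and your dose series could mostly measure that binding. A tail makes staining depend on a proteasomal cut in the cytosol. Do not economize with one to six residues, which can block outside loading yet fail to be processed.

Keep your upstream flank and try ends at 271, 277, and 280, alongside the present protein. These lengths are borrowed from a single human HLA epitope on one antibody platform, so they need checking in mouse cells. Apply each protein at about 4 µM, giving one plate 3 hours at 4 °C and another 18 hours at 37 °C. Take the brightest at 37 °C that leaves chilled cells unstained.

Then confirm that staining drops to background with an escape-deficient carrier and on receptor-negative H-2Kb cells, and that it falls substantially without the peptide transporter TAP. Once those checks pass, run your dose series.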